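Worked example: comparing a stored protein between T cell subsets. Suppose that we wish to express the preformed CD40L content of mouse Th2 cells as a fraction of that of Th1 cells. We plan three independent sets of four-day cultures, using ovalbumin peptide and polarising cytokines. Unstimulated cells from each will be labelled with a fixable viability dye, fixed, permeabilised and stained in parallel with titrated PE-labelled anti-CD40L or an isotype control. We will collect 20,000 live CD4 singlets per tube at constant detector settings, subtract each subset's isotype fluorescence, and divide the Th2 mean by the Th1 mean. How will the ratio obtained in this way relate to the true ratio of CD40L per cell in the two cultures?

Let's follow a CD40L molecule stored in a secretory compartment on day four. Its cell is harvested, washed and held in viability dye for perhaps half an hour. Could the store be released or replaced during that wait? Rapid release needs a fresh activating signal, and we supply none. Cold handling slows trafficking and synthesis, and fixation then holds the molecule in place. Any lingering response to the culture peptide is part of what these cells contain at harvest. Differences in how well the subsets respond to stimulation never enter this measurement.

Next the antibody has to reach our molecule. If Th2 cells permeabilised less well, we would underestimate their content. To produce a false twofold difference, however, half their accessible signal would have to be lost relative to Th1 cells. These are closely related lymphoblasts with similar membranes, treated in parallel with titrated antibody, so that is unlikely. Any fixation damage to the epitope should be proportionally similar and cancel.

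Finally, the cell passes the laser. The subsets may differ in size and autofluorescence, but subtracting each one's own isotype signal handles most of that background. Residual mismatch would matter mainly if specific staining barely exceeded it.

We should therefore obtain a good approximation of the true Th2-to-Th1 ratio of CD40L per cell, with no substantial bias expected in either direction. We should use arithmetic means on a linear scale from the whole live CD4 gate, and calculate a ratio for each culture set. It describes total cellular CD40L, including any on the surface.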